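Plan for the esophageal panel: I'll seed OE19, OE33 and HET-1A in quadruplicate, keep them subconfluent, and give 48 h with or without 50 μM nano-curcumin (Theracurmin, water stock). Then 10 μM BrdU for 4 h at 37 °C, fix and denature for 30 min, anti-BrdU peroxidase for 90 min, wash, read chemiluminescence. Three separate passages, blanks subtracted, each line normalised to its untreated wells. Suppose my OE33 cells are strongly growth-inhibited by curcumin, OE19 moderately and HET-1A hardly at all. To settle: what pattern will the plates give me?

I'm measuring total BrdU incorporation per well, which depends on both how many cells remain after 48 hours and how many are making DNA during the pulse. Growth inhibition should lower both, and normalising each line to its own untreated wells takes care of their different baseline rates.

My first worry is the colour of curcumin, since it absorbs blue light around where luminol emits. To fake strong inhibition, though, a substantial amount would have to remain at the reading. The medium is removed, and fixation, antibody incubation and washing all come before the substrate, so I expect little residue. Its fluorescence doesn't matter either, because there is no excitation light.

I also wonder whether the untreated wells could plateau and shrink the apparent effect. That would require crowding or a saturated signal, but the cultures are kept subconfluent and chemiluminescence has a wide working range. Treated cells might detach during handling, too, but that would mostly deepen the fall in lines already affected, without reversing their order. It just means I can't distinguish arrest from death with this readout.

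I therefore expect the plates to follow the true sensitivities. OE33 will give the lowest signal relative to its untreated wells, OE19 will show an intermediate reduction, and HET-1A will stay close to 100%. The percentages will describe DNA synthesis per well and needn't match cell counts exactly, but the ranking should hold across the three passages.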